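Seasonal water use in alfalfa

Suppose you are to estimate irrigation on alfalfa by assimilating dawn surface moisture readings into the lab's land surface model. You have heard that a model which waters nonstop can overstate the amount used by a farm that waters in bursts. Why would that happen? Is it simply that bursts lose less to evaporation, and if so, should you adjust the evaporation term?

In VIC simulations of heavily irrigated Nebraska cropland observed at 6 a.m., bursts leave wetter soil than equal water applied nonstop, and the retrieval supplies the difference as extra irrigation. Totals run about half too high for daily morning watering and a third too high for twice-weekly watering, despite excellent weekly correlation.

The mismatched schedule causes the error. Reduced evaporation may explain the wetter soil, but much of the morning effect could come from observing just after watering. Work on the schedule, which is the remedy in either case.

1. Ask the grower for watering hours and days. Everything below depends on these, so list the plausible schedules if there is no record.
2. Run the same total continuously and on each schedule, and average moisture at your observation times. Results differ between labs, and neither the size nor the direction is established for this alfalfa system.
3. Run a different continuous total and calculate S = change in mean moisture/change in irrigation. This lets you express a moisture gap as water.
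4. Calculate error = (scheduled moisture − continuous moisture)/S, which holds for a roughly linear response. Compare it with the error your project can accept.
5. Compare modeled and observed moisture over similar unirrigated land. Offsets above 0.01 cm³/cm³ are common with satellites and can also shift totals. Noise can inflate them too, particularly when irrigation is under about four times rainfall, so a high estimate alone does not identify a timing fault.
6. Set assimilation windows to about 24 days. They suffer less noise bias than 10-day windows, though they leave schedule errors intact.
7. Choose the retrieval. If the error in step 4 is acceptable, keep continuous watering. Otherwise, give every ensemble member the grower's schedule, which removes most of the bias in the Nebraska simulations. If you cannot learn that schedule, retrieve under each plausible one and report the range.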